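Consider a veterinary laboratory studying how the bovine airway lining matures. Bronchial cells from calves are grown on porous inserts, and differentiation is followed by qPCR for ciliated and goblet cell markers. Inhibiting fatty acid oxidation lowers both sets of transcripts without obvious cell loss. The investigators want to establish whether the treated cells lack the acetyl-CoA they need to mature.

Most people would add acetate to the inhibited cultures and look for recovery. However, in mouse airway cells, pH-adjusted acetate or citrate at 5 mM can itself halt differentiation, possibly through feedback on fatty acid oxidation. The supplement may then deliver acetyl-CoA and still appear useless. This evidence is thin and may not extend to cattle, so test it before paying for metabolite assays.

Grow at least three independent cultures with vehicle (V), inhibitor (I), supplement (S), and both (B), equalizing sodium and pH. From mean log expression, calculate rescue as (B − I)/(V − I) and its approximate ceiling as (S − I)/(V − I). Read the ceiling first. A value near zero makes the rescue uninformative. Look for a lower, harmless dose, although none may still supply enough acetyl-CoA.

In parallel, restrict cytosolic acetyl-CoA in otherwise untreated cells by targeting SLC25A1 and ATP citrate lyase individually. Fewer ciliated cells in a healthy epithelium would fit a shortage. Laboratories obtain conflicting results here, so a negative requires confirmed depletion, such as reduced histone acetylation, and an attempt with knockdown or BMS-303141.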